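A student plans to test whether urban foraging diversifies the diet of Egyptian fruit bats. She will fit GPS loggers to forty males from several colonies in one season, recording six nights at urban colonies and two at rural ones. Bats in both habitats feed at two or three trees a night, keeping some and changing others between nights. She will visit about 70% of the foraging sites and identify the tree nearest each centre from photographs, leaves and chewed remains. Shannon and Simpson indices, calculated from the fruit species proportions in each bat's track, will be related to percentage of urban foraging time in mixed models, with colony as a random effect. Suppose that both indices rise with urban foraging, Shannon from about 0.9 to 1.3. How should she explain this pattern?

My first thought is that cities offer many planted fruit species, so a richer diet is plausible. But each index is calculated over a bat's whole track, and urban-colony tracks are three times as long. Because bats change some trees between nights, longer tracks accumulate more trees, and usually more species, even if diets are identical. Urban-colony bats will presumably also do most of the urban foraging, so track length rises with the predictor.

Could that produce a difference this large? Suppose, roughly, that a bat starts with two or three trees and replaces one each night. It uses three or four in two nights and seven or eight in six. With 70% identified, she has about two or three trees for a rural bat and five or six for an urban one. Shannon cannot exceed 0.69 with two trees or 1.10 with three, however varied the bat's long-term diet. Her values of 0.9 and 1.3 correspond to about 2.5 and 3.7 equally used species, a gap that those extra trees could easily supply.

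I take little comfort from Simpson agreeing, because it is also biased downward in such tiny samples. Nor will the colony random effect remove a bias that runs in the same direction as urban foraging across colonies.

So she should report that the rise is confounded with recording duration and could be entirely a product of six nights versus two. It does not yet show that urban foraging diversifies diet. I would record equal numbers of nights in both habitats or, with the existing tracks, recalculate the indices over two consecutive nights for every bat, with comparable site coverage. I expect the difference to shrink substantially, possibly to nothing. Only what survives that comparison could reasonably be attributed to urban foraging.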